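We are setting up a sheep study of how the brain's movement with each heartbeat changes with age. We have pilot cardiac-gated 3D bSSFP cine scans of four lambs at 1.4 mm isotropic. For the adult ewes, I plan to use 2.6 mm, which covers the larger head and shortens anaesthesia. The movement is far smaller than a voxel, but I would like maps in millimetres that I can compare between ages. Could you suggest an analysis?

Scan the ewes at 1.4 mm too. The suitable analysis is phase-based optical flow, and voxels coarser than about 1.8 mm can inflate its estimates, even with matched matrix size and physical smoothing. Your protocol could create an age effect.

You might expect large voxels to average movement down, but this method infers movement from intensity changes. Fluctuating brightness in voxels shared by tissue and cerebrospinal fluid may therefore count as motion. That explanation is untested, and the limit rests on qualitative human evidence, with no correction factor. If you must use both resolutions, first scan one ewe twice at each and compare the resolution difference with the repeat variability.

Then process every animal as follows.

1. Pad the images to one matrix size, since that determines the filters. Image padding preserves voxel spacing, whereas k-space padding changes it.
2. Apply a six-orientation complex steerable pyramid to each frame, obtaining responses R with amplitude A and phase φ.
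3. Repeat the cycle five times and filter the phase changes Δφ to keep cardiac harmonics one to four.
4. Calculate ∇φ = Im(conj(R)∇R)/A². Demodulate R before differentiating, and add the carrier term back analytically.
5. Find u minimizing Σ W·A²(∇φ·u − Δφ)² over orientations, the two finest levels, and a Gaussian window W, initially with σ = 6 mm. Convert u to millimetres.
6. Tune for sheep by amplifying each level and temporal band separately and keeping those that move coherently. Raise σ until the field stabilizes, then lock the settings.
7. Mask anything moving over 1.5 voxels, where the linear approximation fails.

Log heart rate and look for global flicker in the raw cine, because both can alter amplitudes. Report apparent displacement, and check its size against DENSE or time-integrated phase-contrast velocities.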